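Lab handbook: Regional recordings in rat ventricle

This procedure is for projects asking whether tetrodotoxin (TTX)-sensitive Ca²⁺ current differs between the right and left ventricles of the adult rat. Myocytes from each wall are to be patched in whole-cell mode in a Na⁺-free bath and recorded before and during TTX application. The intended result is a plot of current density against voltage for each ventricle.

The choice that matters most is the pipette cation. Use impermeant N-methyl-D-glucamine (NMDG⁺) in place of the customary Cs⁺. Without external Na⁺, Cs⁺ escapes through cardiac Na⁺ channels and opposes the Ca²⁺ signal. In mouse left ventricular apex it hides that signal entirely, and NMDG⁺ uncovers it at room temperature. We extend the remedy to rat as a precaution, without assuming that the masking is equally severe.

1. Make the internal solution from 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl/Tris base. Do not substitute K⁺, which also exits through the channels.
2. Make the bath from 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, brought to pH 7.4 the same way. External Na⁺, Cs⁺ or K⁺ could carry inward current that would pass for Ca²⁺ entry.
3. Give both ventricles the same solutions, so that a recipe difference cannot pose as a regional one.
4. Hold at −100 mV to make Na⁺ channels available, and step to voltages from −90 to −25 mV.
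5. Repeat in 10 µM TTX and subtract. The difference includes everything the drug blocks, which is why subtraction cannot rescue a record containing Cs⁺ efflux.
6. Normalize to capacitance to allow for cell size, and compare the ventricles.

If your project needs to retain Cs⁺, first try both internals in each ventricle, with the same isolation and bath. Matching inward currents with no outward component clear Cs⁺ for those cells and voltages. If neither gives current, the result is inconclusive, so test the rig on mouse septal cells. Outward TTX-sensitive current with Cs⁺, or clearly more inward current with NMDG⁺, reveals a problem without establishing its source. In either of those cases, run the whole project with NMDG⁺.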